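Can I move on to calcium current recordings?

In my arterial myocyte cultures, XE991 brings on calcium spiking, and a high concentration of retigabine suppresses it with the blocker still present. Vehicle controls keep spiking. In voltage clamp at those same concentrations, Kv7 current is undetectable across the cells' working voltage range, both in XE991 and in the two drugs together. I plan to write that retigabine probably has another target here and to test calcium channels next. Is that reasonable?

Best answer: A hasty claim of another target can mistake restored Kv7 current for something new. That happens when the blocker leaves a sizeable current behind. For example, 10 µM XE991 spares about half the current through Kv7.5-containing channels, which retigabine can boost beyond its initial size, whereas well-blocked Kv7.4 barely comes back. Experience varies among labs, so anyone making this claim should check the block in their own cells.

Your clamp recordings already answer that. Kv7 current is absent at the concentrations and voltages that matter, and retigabine does not bring it back. The straightforward interpretation stands, and you can use the wording you propose.

Go ahead with the calcium channel experiment. Isolate the inward current, record it in vehicle and at your retigabine concentration, and then wash out. Keep XE991 present throughout to match the imaging, and include time-matched controls because calcium currents tend to run down. Describe calcium channels as a candidate until those recordings are in.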